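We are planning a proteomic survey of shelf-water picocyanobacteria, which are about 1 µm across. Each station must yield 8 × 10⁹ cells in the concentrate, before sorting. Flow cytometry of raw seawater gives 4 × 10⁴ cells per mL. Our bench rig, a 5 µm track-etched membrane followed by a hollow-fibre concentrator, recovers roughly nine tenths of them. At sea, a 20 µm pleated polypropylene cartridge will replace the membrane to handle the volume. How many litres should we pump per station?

Your recovery figure belongs to a membrane, but the ship's rig will contain a mat of fibres. To see how that affects the volume, follow the cells through the system.

A volume V at concentration C contains CV cells. A fraction p passes the prefilter, and a fraction h of those is recovered from the concentrator. The harvest is N = CVph. Writing overall recovery as R = ph gives

V = N / (CR).

Using R = 0.9 gives about 220 L, but assumes that p stays the same. A track-etched membrane lets small cells through discrete holes. In a cartridge, they meet fibre after fibre and can be caught at each encounter. The rating only describes which large particles are stopped. At 20 µm, even with pleats, R can be near 0.6, so you would need about 330 L. A 35 µm pleated polypropylene cartridge can bring R back to the membrane's level.

Since the rating cannot supply R, measure it.

1. Obtain a few 35 µm pleated polypropylene cartridges. The evidence for this rating is narrow, so postpone any bulk order.
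2. Pump culture diluted in seawater medium through the complete rig at working flow, in replicate, with each candidate and with the membrane.
3. Count input and concentrate by flow cytometry, and calculate R = (recovered concentration × recovered volume) / (input concentration × input volume).
4. Divide the cartridge's R by the membrane's. Because h cancels, this ratio compares the prefilters alone. Accept a value near one, and go coarser if it is clearly lower.
5. Repeat with a full volume of shelf water, because accumulated material may change p.

Put that last R into the volume formula. If it is near 0.9, pump about 220 L plus a margin for sparse stations. Keep the sorting step, since more unwanted plankton will get through.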